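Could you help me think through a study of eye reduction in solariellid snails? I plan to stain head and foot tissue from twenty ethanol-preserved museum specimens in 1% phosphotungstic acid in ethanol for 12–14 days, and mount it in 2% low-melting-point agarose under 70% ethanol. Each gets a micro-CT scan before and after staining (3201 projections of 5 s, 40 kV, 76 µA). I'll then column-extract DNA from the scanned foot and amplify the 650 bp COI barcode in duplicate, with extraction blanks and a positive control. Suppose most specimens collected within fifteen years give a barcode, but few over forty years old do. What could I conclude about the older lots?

You could conclude that the older lots yield less amplifiable 650 bp COI under this protocol, most likely because their DNA has degraded. Age and historical preservation, including any unrecorded formalin, would be indistinguishable.

Could scanning or staining be responsible? Two scans total about nine hours, but even a few hundred grays should leave most 650 bp stretches unbroken. The acidic stain may cost some template, but your recent specimens receive the same treatment and still amplify, so it neither destroys DNA wholesale nor blocks PCR. The contrast points to the tissue's starting condition. The older lots may still give sequence from overlapping mini-barcodes of roughly 100–200 bp.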